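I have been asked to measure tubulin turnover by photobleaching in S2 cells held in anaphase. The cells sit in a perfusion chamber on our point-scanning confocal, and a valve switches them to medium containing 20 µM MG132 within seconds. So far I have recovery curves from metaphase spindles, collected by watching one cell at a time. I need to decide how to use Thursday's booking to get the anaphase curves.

I could watch one cell and flip the valve at separation, as would suit human U2OS cells. But quick perfusion only gets drug to the cell's surface. S2 cells take around 30–60 minutes to respond, so mine would already have exited. Instead I'll store many metaphase positions, switch the valve, note the time and revisit them every five minutes with the drug left on. Cells starting anaphase 30–60 minutes after the switch become my bleaching candidates. That timing is only loosely established, so I'll confirm that they stay arrested in this chamber.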